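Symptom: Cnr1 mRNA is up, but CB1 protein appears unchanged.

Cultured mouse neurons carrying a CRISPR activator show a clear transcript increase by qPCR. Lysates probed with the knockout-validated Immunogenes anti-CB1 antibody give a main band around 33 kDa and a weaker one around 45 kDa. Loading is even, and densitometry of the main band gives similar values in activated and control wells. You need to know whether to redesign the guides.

Remedy: Measure the ~45 kDa band before changing guides. It can rise about two- to fivefold while the ~33 kDa band stays flat, so using the main band or the total conceals activation. Knockout validation does not mean that every band tracks increased expression.

Verify linearity for both bands with diluted lysate. Divide each loading-corrected signal by the corresponding band's control mean, and report both. This pattern has not held consistently across laboratories, so confirm it in fresh cultures and with another antibody.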